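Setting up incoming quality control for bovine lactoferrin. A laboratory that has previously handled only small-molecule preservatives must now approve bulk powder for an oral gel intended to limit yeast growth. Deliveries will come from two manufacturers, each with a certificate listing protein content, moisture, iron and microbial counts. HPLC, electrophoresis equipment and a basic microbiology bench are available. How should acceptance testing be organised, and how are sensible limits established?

I would qualify each manufacturer thoroughly, then test every lot against a shorter specification. Include a yeast inhibition assay, because lactoferrin can meet its certificate yet be inactive.

1. Test at least three lots per manufacturer. Keep one that works in your gel as a reference, in dry aliquots at −20 °C.
2. Measure identity, content and purity by HPLC against a lactoferrin standard, using a 300 Å C4 column and a water/acetonitrile gradient with 0.1% TFA. Add SDS-PAGE beside the reference, loading 2 µg to check the 80 kDa band and 100 µg to reveal fragments. These may contribute to inhibition, so very pure, intact material can be much weaker even when low in iron.
3. Start with limits of at least 93% protein and moisture at most 4.5%. Treat lactoferrin at 95% of protein as a provisional target, and don't reject an active lot for fragments alone. Cap iron saturation near 20%, since iron can weaken inhibition. Full saturation is about 1.4 mg/g.
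4. Compare each lot's IC50 with the reference using one Candida albicans strain and a fixed medium and inoculum. Provisionally accept results within twofold.
5. Apply the oromucosal product limits of 100 CFU/g aerobes and 10 CFU/g fungi to the gel, with Staphylococcus aureus and Pseudomonas aeruginosa absent, and derive powder limits from its inclusion level. Validate recovery, since lactoferrin can suppress contaminants.

After 10 to 20 lots, set alert limits at each supplier's mean plus or minus three standard deviations. Base rejection limits on what still gives an effective gel at expiry.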